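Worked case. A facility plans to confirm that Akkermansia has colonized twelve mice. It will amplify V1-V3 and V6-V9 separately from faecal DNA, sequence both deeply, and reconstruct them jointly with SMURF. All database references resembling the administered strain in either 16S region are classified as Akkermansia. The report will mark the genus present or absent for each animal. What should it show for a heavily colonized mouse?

The analysis takes a proportion on trust, namely that a reference contributes equally to each region it amplifies. Models held to a false proportion make up the difference elsewhere. If PCR favours one region, this one may assign the surplus to additional references, while sequencing errors draw in close relatives. The joint candidate list could well be longer than that from one region.

For this to spoil the report, however, the reads would have to be assigned outside the genus. Every reference similar enough to receive them is an Akkermansia. Whether they are credited to two references or twenty, the entry is the same.

Expect the mouse to be marked positive. Run the joint reconstruction as planned, pool the references by genus, and read off the result.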